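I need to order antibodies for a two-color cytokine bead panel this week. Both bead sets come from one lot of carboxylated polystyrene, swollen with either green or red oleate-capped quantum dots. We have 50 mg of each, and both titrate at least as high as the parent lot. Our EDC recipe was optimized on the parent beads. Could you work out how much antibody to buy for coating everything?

Scaling up that recipe could buy antibody for sites you no longer have. Dots concentrate on the bead exterior and can reduce coupling to around one-third despite higher titrations.

First test 5 mg portions of each color. Activate with EDC/sulfo-NHS, bind saturating N-APPA reporter, wash, and cleave with TCEP. Remove the beads and read the collected liquid at 343 nm. With a 1 cm path, capacity in nmol/mg is 125 times blank-corrected absorbance times milliliters, divided by bead milligrams. Taking that as a ceiling, run a small antibody dose series per color, then scale your order from the best doses.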